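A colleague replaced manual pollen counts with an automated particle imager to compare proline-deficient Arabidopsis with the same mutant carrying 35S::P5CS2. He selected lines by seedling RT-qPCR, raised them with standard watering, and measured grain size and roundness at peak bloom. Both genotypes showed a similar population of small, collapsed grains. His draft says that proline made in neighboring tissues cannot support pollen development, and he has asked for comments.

The imager may be accurate, but nothing here shows that the flowers had extra proline. A 35S-driven P5CS transgene can be active in seedlings and silent by bloom, so he may have compared two equally deficient sets. Screening out silent lines could cost him the entire collection.

He should repeat the run, giving 100 mM NaCl (5.84 g per liter) twice a week from the beginning of flowering through final sampling. Both genotypes and wild type need salted and unsalted groups, because salt affects native proline synthesis too. Before imaging, he should assay at least three inflorescence samples per group. The comparison becomes informative when salted transgenics clearly exceed salted mutants and approach unstressed wild type. Evidence for this recovery is limited to one group, so he must confirm it.

He should image pollen formed during treatment, lowering the dose if wild-type grains become abnormal, and test fertility through transmission crosses. Rescue may still be absent, but his broad claim would also require a tapetum-driven line and a pollen-specific positive control.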